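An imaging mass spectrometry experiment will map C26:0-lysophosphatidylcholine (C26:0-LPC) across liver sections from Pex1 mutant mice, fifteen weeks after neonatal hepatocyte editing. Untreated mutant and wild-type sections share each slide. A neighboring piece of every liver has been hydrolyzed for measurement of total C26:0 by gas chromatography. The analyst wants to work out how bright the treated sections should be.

Most people would first scale the image intensity by the fall in total C26:0. Writing out the two signals shows why that fails.

Hydrolysis gives T = L + R, where L is C26:0 in LPC and R is C26:0 in all other forms. The image reports L alone. Because L is a tiny share of T, the change ΔT is approximately ΔR and says almost nothing about ΔL.

In a simple steady state, L = S/k, with supply S and removal rate constant k. These reflect phospholipid synthesis, remodeling, lysophospholipases, biliary clearance and possibly import from uncorrected tissues. Restoring hepatocyte oxidation can therefore drain R without appreciably changing S/k.

The algebra permits persistence, and the limited mouse evidence favors it at this age, although the cause is unknown. Predict treated sections about as bright as untreated ones, with T near wild type.

To check, compute (untreated − treated) / (untreated − wild type) separately for each signal, with confidence intervals across animals. Expect about zero for L and nearly one for T.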